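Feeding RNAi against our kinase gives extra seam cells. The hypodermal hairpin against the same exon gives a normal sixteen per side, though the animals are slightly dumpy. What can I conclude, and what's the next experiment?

You can't yet conclude that the kinase acts outside the epidermis. My best bet is that the hairpin isn't depleting it enough in the seam. Drivers such as dpy-7, especially dpy-7syn1, act mainly in hyp7, and a hairpin there can leave the neighbouring seam unsilenced even with systemic RNAi intact. Spread varies between setups, so check yours with a GFP hairpin under the same promoter and reporters in both tissues. The dumpiness could reflect knockdown in hyp7, but arrays alone can cause it, so use that GFP hairpin as a control too.

Next, I'd express the kinase hairpin from a seam promoter such as SCM or the srf-3 first intron with minimal pes-10. Inject at about 20 to 50 ng/µl and count seam nuclei at late L4 in at least 30 animals from each of three lines, alongside non-carriers and feeding RNAi. In parallel, feed a non-overlapping fragment of the kinase, because an off-target effect is the other main possibility.

If the second fragment and the seam hairpin both give extra cells, the effect is specific and probably arises in the seam, since the hypodermal hairpin leaves the count normal. If only feeding works, check depletion with a GFP-tagged kinase. Persistent seam signal means weak knockdown, while its loss points to another tissue or an earlier requirement. Comparing feeding from L1 with feeding the mothers helps test timing.

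If the second fragment does nothing, check a mutant before trusting the original phenotype. A mutant also allows seam versus hyp7 rescue, which is the cleanest way to settle where the kinase acts.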